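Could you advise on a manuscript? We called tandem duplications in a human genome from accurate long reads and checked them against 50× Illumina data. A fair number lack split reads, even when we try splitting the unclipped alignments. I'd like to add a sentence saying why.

Make two measurements before writing it, because missing support doesn't show that a junction matches the reference. Expect around three quarters to be distinctive, mostly with very few accurate reads. Assemble and verify each alternative allele from long reads. Calculate the fraction of its read-length breakpoint windows that align better once the duplication alone is added to the reference. Then map your short reads to the allele and count error-free crossings. Below 0.3, call the junction uninformative. At 0.5 or above with under five crossings, report probable poor sequencing.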